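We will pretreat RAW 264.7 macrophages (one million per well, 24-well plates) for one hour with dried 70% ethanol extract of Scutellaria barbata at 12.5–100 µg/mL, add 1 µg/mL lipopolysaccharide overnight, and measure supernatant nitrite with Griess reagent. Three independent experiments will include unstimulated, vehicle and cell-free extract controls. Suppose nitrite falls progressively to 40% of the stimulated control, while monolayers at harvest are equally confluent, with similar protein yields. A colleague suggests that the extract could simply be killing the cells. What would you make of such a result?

I first ask how much killing would be needed. If death alone took nitrite down to 40%, roughly 60% of the cells would have to be lost or disabled early in the incubation. Dying RAW 264.7 cells generally shrink, detach or leak their contents, so I would expect sparser monolayers and clearly less protein. Confluence alone could hide some loss at this dense seeding, but similar protein yields from rinsed monolayers are hard to square with death on that scale. Some injured cells might remain attached, though probably too few to explain the fall.

I also wonder whether this coloured, flavonoid-rich extract could distort the Griess reading. Its own absorbance would push the reading upwards, and the cell-free controls cover that. Spiking those wells with known nitrite would check for suppressed colour development, which I would expect to be modest at these concentrations.

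I would therefore read this as a real, concentration-dependent reduction in lipopolysaccharide-induced nitric oxide output, about 60% at the top dose, with killing an unlikely explanation. I would report nitrite normalised to protein, and a lactate dehydrogenase release assay could document viability directly. The result leaves open whether the extract lowers inducible nitric oxide synthase expression, inhibits the enzyme or scavenges some nitric oxide.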